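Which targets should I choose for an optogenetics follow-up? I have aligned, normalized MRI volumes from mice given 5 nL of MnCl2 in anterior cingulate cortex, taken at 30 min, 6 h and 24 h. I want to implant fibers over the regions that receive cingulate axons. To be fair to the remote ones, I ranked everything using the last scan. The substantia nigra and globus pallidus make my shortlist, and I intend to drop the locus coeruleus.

Each image records manganese delivered minus manganese cleared. Traveling near 5 mm/h, it reaches even the brainstem within about two hours, and the injection site nearly empties within a day. Your ranking therefore penalizes direct targets that have already faded, as the locus coeruleus may have. It favors the pallidum and nigra, which may keep gaining through the striatum. Calculate 100 × (S(t)/S(30 min) − 1) from mean regional intensity S at both delayed times, and retain regions that brighten early and then decline. Timing cannot prove a direct connection, so confirm candidates with an anatomical tracer before implanting.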